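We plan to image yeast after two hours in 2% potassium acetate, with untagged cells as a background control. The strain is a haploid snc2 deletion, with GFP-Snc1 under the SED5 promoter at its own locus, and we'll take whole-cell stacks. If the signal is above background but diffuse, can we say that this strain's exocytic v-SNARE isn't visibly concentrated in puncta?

Autofluorescence is the first suspect with a diffuse glow, but your untagged control accounts for it.

Describing a protein family from one member is risky when an unlabelled relative could be somewhere else. In ordinary acetate-starved yeast, low-level GFP-Snc1 disperses while Snc2 remains concentrated on the trans-Golgi network, so one would tag Snc2 alongside an integral marker such as Drs2.

That mistake needs a second paralog to overlook, and your strain has none. With SNC2 deleted, the tagged protein is the entire supply. Your statement would stand as worded, since it concerns only the protein's visible distribution in this strain. Image as planned, and report the fraction of cells with foci.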